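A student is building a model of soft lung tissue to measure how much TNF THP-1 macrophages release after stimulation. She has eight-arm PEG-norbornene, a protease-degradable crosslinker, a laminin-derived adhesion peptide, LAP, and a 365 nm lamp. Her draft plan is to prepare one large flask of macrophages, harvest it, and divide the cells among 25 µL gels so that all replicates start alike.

Question 1. Which change to her plan matters most, and why?

She should encapsulate monocytes and let them become macrophages inside the gel. THP-1 cells differentiated on plastic can survive poorly after a radical polymerization that monocytes tolerate well. A healthy harvest therefore does not guarantee healthy gels. Radical sensitivity is suspected, but harvesting damage and unsuitable ligands could also play a part.

Question 2. What should she do at the bench?

She prepares precursor in PBS with 7 mM norbornene groups, 5 mM crosslinker thiols, 2 mM adhesion peptide, and 2 mM LAP, containing untreated monocytes at 5 million cells/mL. She casts thin gels and illuminates them at 10 mW/cm² for two minutes. Each then spends 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA, while control gels receive no PMA. She washes at least twice and adds PMA-free medium before stimulation. If unstimulated TNF is high, she tries longer washes or a rest period.

Question 3. How will she know that it worked?

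She counts live and dead cells in confocal stacks on days 1, 3, and 7. For differentiation, she digests about four pooled gels in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, pipetting every ten minutes. She spins at 150 × g for five minutes, stains surface CD11b, and then fixes, permeabilizes, and stains CD68. By flow cytometry, the cells should resemble macrophages made on plastic rather than the untreated gel controls. She reports TNF per viable cell and repeats both checks for any new formulation.

The advice rests on THP-1 cells in one gel near 2.6 kPa, and findings differ among laboratories. She should compare viability under both orders on a small scale before the full experiment.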